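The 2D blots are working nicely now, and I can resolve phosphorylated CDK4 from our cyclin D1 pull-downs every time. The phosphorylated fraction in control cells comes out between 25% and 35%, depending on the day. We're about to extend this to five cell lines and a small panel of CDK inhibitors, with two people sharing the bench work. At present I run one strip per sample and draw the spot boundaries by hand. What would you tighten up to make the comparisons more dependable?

I'd first find out how much of that 25–35% spread is technical. Aliquot a large control lysate at −80 °C and have each person run three aliquots from IP to image. Then both quantify the same images, which separates handling differences from boundary drawing.

For the panel, I'd make these changes:

1. Judge inhibition and set doses from phospho-Rb relative to total Rb in lysates. An effective palbociclib dose can leave CDK4 phosphorylation undiminished in cyclin D1 pull-downs while lowering it in p21 pull-downs, probably because the phosphorylated kinase ends up p21-free. Add a p21 IP where p21 is expressed, and check the pattern for each line and drug. CDK7 or sustained CDK2 inhibition can lower both.
2. Fix the quantification. Use one spot template and background rule, on coded, unsaturated digital images, and report phosphorylated CDK4 as a fraction of all CDK4 spots. Check linearity once with a dilution series.
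3. Keep comparisons within a batch. Run each line's vehicle and inhibitors together, with a reference aliquot, and have both people handle every line.
4. Prioritize three or four independent cultures over duplicate strips. One strip per sample is fine if the pilot is tight, though differences of around five percentage points may need more replicates.
5. Standardize the cultures. Match confluence, time since feeding and treatment length, since these can shift the true fraction.
6. Confirm the spot assignment in each new line with lambda phosphatase. Use fresh urea solutions and avoid heating them, because carbamylation adds acidic spots.

Analyze each inhibitor against its same-day vehicle. Also save some of each IP for an ordinary CDK4, cyclin D1 and p21 blot, because inhibitors can change how much CDK4 is bound, shifting the fraction without changing phosphorylation itself.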